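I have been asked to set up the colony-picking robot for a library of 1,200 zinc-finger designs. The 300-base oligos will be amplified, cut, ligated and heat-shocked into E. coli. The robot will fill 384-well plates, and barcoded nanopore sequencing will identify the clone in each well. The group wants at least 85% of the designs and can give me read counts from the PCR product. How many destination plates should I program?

The robot samples whatever is on the agar, so I need to know the frequencies there. Cloning makes even a uniform, same-length pool uneven. A run sized from the PCR counts could miss its forecast by ten or so percentage points, or by close to half the library. Leaving the robot running longer would mostly bring me repeats of common designs.

I will ask for spare trays from the same transformation and wash off many more colonies than the robot will pick. Their plasmids and the amplicon will be sequenced with minimal extra amplification, then trimmed to equal read counts.

For each sample, I will average 1 − (1 − qp)^N over all 1,200 designs. Here p is the read fraction, zero if unseen, q is the share of wells expected to be correct and unmixed, and N is the number of picks. Colony size and plasmid yield make this a rough estimate.

If only the amplicon reaches 85%, I will request recloning and test again. If the colonies reach it, I will program their N divided by 384, rounded up.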